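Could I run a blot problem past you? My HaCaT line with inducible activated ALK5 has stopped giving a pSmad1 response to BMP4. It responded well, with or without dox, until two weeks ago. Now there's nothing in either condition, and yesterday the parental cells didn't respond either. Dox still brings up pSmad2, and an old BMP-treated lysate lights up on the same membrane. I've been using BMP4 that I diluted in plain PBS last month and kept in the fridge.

Your BMP4 has most likely lost activity. Dilute BMP4 sticks to plastic without carrier and is poorly soluble at neutral pH, so weeks in plain PBS could easily do it. The parental failure points away from your line, and the old lysate shows that transfer and detection work.

1. Reconstitute a new vial according to the datasheet, typically at 50 to 100 µg/ml in sterile 4 mM HCl with 0.1% BSA. Freeze single-use aliquots in low-binding tubes at -80 °C, and dilute into medium just before use.
2. Put parental cells in low serum for a few hours, then compare no ligand, old BMP4 and new BMP4 at 20 to 25 ng/ml for 45 to 60 minutes.
3. Lyse with fresh phosphatase inhibitors and blot for pSmad1 and total Smad1, alongside your positive lysate. If only the new BMP4 works, discard the old tube and carry on.

If both fail, ask what changed in the shared medium two weeks ago, especially the serum lot. Repeat in fresh serum-free medium, with borrowed BMP2 or BMP4 that is known to work. If that fails too, test for mycoplasma and thaw an earlier vial.

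Repeat any experiments from the days before the response vanished, since fading ligand could have looked like inhibition by ALK5.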